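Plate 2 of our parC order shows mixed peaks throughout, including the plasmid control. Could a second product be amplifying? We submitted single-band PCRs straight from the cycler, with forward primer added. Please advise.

A second product is unlikely. The likeliest cause is the missing cleanup: leftover reverse primer sequences the opposite strand, superimposing two reads. This also affects the control if it was a PCR from plasmid.

1. Treat 5 µl of a few products with 2 µl ExoSAP-IT for 15 minutes at 37°C, then 15 minutes at 80°C. Columns or beads also work.
2. Resubmit with forward primer only, at the facility's recommended concentration, alongside one untreated product.
3. If the cleaned samples read well, process the rest.

If your control was purified plasmid that never went through PCR, suspect the shared sequencing primer instead and use a fresh aliquot. Should that still read mixed, ask the facility to check its own control and whether it added a second primer.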